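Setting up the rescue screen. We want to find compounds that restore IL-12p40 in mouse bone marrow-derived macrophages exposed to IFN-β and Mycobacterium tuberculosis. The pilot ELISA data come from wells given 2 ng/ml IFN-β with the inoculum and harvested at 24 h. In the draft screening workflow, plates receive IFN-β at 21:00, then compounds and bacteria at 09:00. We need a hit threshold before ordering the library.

1. Move IFN-β addition to the moment of infection. Given then, it cuts IL-12p40 by roughly two thirds and lowers TNF-α. Given 8–12 h earlier, it can raise both, so the draft workflow may leave no suppression to rescue.
2. Run both schedules on a trial plate, with a shared infection, harvest and washing routine. Evidence for the reversal is limited, so repeat this with fresh cells.
3. Divide treated IL-12p40 by that of matched infected wells without IFN-β. Accept a schedule only if the ratio stays well below one. Raised IL-10 cannot serve as this check, because it rises under either schedule.
4. Calculate rescue as (compound plus IFN-β − IFN-β alone) / (no IFN-β − IFN-β alone), using infected wells throughout. Set the threshold beyond the scatter of IFN-β-only wells on the accepted schedule. Overnight pretreatment could make the denominator negative, so compounds that lower IL-12p40 would score as hits.
5. Do not use type I IFN receptor knockouts to define full rescue. Without added IFN-γ, they make less IL-12p40 than wild-type cells.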